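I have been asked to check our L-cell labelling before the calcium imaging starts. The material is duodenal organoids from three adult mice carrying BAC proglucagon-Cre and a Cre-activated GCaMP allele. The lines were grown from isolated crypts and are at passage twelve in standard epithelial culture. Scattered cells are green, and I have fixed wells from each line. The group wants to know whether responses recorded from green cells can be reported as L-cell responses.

What else could be green? In the intact intestine, this driver also recombines in hormone-negative mesenchymal cells of the villus core. They appear after birth and can apparently cause a knockout phenotype themselves. If I had gut sections, I would stain for GLP-1, vimentin and α-smooth muscle actin and score the lamina propria as carefully as the epithelium, since endocrine markers alone would leave those cells unidentified.

But these cultures began as isolated crypts and have been through twelve passages under epithelial conditions. They have no lamina propria, and mesenchyme carried over at isolation is lost during early passaging. Every recording will come from these cultures, and we are making no claim about the whole animal. The ordinary epithelial check is enough, so I will do the following.

1. I will stain each line for GLP-1 and nuclei, and use an anti-GFP antibody to detect GCaMP regardless of calcium level. A well without primary antibodies will establish the background.

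2. I will choose organoids without looking at the green channel and take confocal stacks, so that neighbouring cells do not merge into false double positives. L cells are rare, so I need many organoids per line.

3. I will count cells with both signals, cells with GCaMP only and cells with GLP-1 only, keeping the thresholds fixed.

4. I will calculate coverage as double-positive cells divided by all GLP-1-positive cells, and specificity as double-positive cells divided by all GCaMP-positive cells.

5. I will report both fractions for each donor mouse, because wells from one line are not independent animals.

Specificity matters most here, since we will pick cells by their fluorescence. Modest coverage would mainly leave us fewer cells to record. If specificity is high in all three lines, imaging can go ahead and we can describe the recordings as L-cell responses.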